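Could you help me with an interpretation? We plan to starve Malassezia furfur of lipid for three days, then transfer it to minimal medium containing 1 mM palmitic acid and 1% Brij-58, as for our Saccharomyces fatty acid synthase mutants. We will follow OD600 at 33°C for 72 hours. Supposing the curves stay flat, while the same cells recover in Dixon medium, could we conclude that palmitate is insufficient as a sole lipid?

Your fatty acid arrives with a second substance, a carrier chosen for a different organism. Whenever a nutrient needs such help, growth depends on the cells tolerating the carrier, obtaining the nutrient from it, and then using that nutrient. Failure at any stage gives the same flat line.

Recovery in Dixon would show that your inoculum was alive, but would say nothing about the detergent. You could therefore blame palmitate metabolism for a failure of the medium, and report a requirement for other lipids that the yeast doesn't have.

With this recipe, that is the error to expect. Although Brij-58 works for Saccharomyces mutants, lipid-starved M. furfur does not grow in it, even with 1 mM palmitic or oleic acid. Nobody knows whether it inhibits the cells or fails to deliver the lipid, and using less doesn't help. Both acids support efficient growth in 1% Tergitol NP-40, which supports none alone.

Make 10 mM palmitic acid in 10% Tergitol NP-40, which is a different product from Nonidet P-40. Warm it to dissolve, filter it, and rewarm it before diluting tenfold into the medium. Keep your Dixon control. Since the evidence rests on one strain of this species, begin by running each detergent with and without palmitate. Growth only in Tergitol plus palmitate would show that the flat Brij curves were false negatives.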